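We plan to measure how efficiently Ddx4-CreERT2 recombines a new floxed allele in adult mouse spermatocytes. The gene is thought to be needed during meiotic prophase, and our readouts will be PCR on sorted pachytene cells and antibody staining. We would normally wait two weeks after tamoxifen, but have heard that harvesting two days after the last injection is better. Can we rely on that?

First stain two or three knockouts and tamoxifen-treated controls on each of days 0, 2, 4 and 6 after dosing, counting spermatocytes per tubule and scoring protein loss by stage. If deficient cells die, a late sample can make efficient deletion look poor. With Hnrnpa2b1, most spermatocytes are depleted by day 2, but apoptosis removes nearly all late pachytene cells by day 6, when most remaining pachytene cells contain the protein. Day 2 works for that gene, though yours may run faster or slower. Measure recombination on the first day with most cells depleted and enough left to sort.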